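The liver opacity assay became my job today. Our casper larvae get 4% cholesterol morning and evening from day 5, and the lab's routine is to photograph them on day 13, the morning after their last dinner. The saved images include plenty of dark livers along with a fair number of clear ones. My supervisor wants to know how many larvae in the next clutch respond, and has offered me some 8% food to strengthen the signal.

Richer food won't fix this, since even 8% leaves a sizable minority clear when they have recently eaten. What needs changing is the overnight gap. My instinct says a longer fast would burn off the fat, but these livers actually grow more opaque over two days, with little gain in the count after just one. Fat might be arriving from other tissues, although that is unproven.

I'll keep the 4% diet, finish with a 07:00 meal on day 12, and shift the larvae and their control-fed siblings to clean tanks at 09:00. They will get nothing more before imaging under anesthesia at 09:00 on day 14.

With lighting and camera settings held constant, I can back up my scoring with the liver-to-muscle ratio of mean gray values, where lower is darker. Dark control livers would warn me of a starvation effect, and Oil Red O on a subset will verify lipid.

The basis for 48 hours is fairly slim, so I'll also photograph separately housed caspers at 0, 24 and 48 hours. The fast's length belongs in my report.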